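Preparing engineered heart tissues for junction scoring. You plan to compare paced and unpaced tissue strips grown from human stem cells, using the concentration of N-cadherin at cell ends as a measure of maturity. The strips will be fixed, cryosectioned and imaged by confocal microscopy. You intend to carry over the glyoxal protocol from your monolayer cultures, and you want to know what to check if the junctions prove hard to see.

Check the fixative for acetic acid before blaming immaturity. Acid reportedly benefits cultured cells, yet in overnight-fixed mouse heart, 0.8% of it in 3% glyoxal reduces N-cadherin signal-to-noise severalfold with at least one antibody. Whether engineered strips pay that price is unknown, as is whether it applies to short fixation or mixtures adjusted to pH 4–5. A bright SERCA2 channel cannot settle the matter, since that target loses only about a fifth in mouse heart.

To find out, divide one unfixed strip into matched pieces. Place one in plain 3% glyoxal, made from 7.5 mL of 40% stock and 92.5 mL of PBS without ethanol or acid. Place the other in your monolayer recipe at its usual pH. Fix both for the time you normally use, stain them together, and image without changing settings. Compare the junction pattern and the signal relative to adjacent background.

Keep the acid only if it gives a clear advantage that repeats in further strips. Otherwise, fix both the paced and unpaced groups in plain glyoxal.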